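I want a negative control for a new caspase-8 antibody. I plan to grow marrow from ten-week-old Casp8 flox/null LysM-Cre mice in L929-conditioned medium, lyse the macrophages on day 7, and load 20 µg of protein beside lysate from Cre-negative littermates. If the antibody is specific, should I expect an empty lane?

**Best answer:** Your control depends on a harmful alteration lasting through many divisions. Whenever unaltered cells survive better, even a few can end up supplying most of a culture. Something similar happens with root bacteria tagged with a plasmid: some strains shed it when grown without antibiotic, so the population harvested no longer matches its label.

In your case, the untagged bacteria correspond to cells in which Cre never cut. Flox/null looks efficient because one excision finishes the job, but that may remove caspase-8 while progenitors still depend on it. The survivors would be escapers that still make the protein. You could therefore see a real band in your negative lane and reject a good antibody.

Breed flox/flox LysM-Cre donors instead, with Cre-negative flox/flox littermates as controls. Replace the conditioned medium with 100 ng/mL recombinant M-CSF, about five times the routine dose. That combination can yield deficient macrophages without a necroptosis inhibitor or Ripk3 deletion. Nobody has established which change matters, so make both. Experience differs between labs, so test the day 7 cells by PCR for excision, and blot them with an already validated antibody before using them to judge the new one.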